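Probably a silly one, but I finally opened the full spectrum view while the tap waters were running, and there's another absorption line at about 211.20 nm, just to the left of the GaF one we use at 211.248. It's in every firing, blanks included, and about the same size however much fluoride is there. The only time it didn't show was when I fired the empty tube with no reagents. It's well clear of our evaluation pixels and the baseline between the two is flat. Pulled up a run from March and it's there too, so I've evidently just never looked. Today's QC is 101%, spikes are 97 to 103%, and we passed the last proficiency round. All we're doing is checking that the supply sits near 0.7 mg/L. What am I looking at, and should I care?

It's most likely a weak atomic line of gallium, and it isn't doing your results any harm. You add a huge, fixed excess of gallium to every firing, and some of it vaporizes as free atoms, so even a feeble line shows up. Fluoride consumes only a tiny fraction, which is why the line stays the same size in blanks and samples and disappears when you leave out the reagents. Your observations would also fit a line from one of the modifiers. If you're curious, fire the gallium solution alone and then each modifier alone after the run, allowing for some gallium carryover in a used tube.

A neighboring line matters only if it overlaps your evaluation pixels or the pixels used to set the baseline. Yours is resolved, with flat baseline in between, and has been there since at least March. Your QC, spikes and proficiency result all say the method is working, so there's no reason to change it or revisit old results.

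If you ever set the background correction points by hand or widen the evaluation window, just keep them off that line. A screenshot and a sentence in the method notes will save the next person wondering, and you can carry on with the tap waters.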